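A whole-cell Rho assay is meant to tell you how much of this signalling protein is switched on. Yet in cells lining blood vessels, the regulator DLC1 can block activation at the bottom membrane without lowering the total, because active Rho elsewhere dominates.

Biofilm staining has a similar weakness. Dissolving all the dye in a well combines bacteria at the waterline with those on the floor, and a thick waterline ring can disguise extra growth below. Both assays let an unresponsive compartment speak for a responsive one.

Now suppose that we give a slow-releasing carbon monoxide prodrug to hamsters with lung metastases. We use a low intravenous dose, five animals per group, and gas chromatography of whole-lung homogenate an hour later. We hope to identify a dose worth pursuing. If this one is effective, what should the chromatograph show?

Quite possibly no detectable rise. Again we are summing compartments, and the larger can smother the smaller. The lung's own CO is our ring, or our Rho elsewhere, and the drug supplies a fleeting extra. Effective doses can go unseen in mouse lung, probably this way. In hamsters, we should suspect it and check.

We cannot look at the delivered CO separately with this instrument, so we let the tumors choose the dose. Follow their growth for two to four weeks against matched CO-depleted controls, starting with about six animals per group. Advance the lowest tolerated dose with a convincing, worthwhile effect. Tissue CO stays descriptive unless it proves to track that response.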